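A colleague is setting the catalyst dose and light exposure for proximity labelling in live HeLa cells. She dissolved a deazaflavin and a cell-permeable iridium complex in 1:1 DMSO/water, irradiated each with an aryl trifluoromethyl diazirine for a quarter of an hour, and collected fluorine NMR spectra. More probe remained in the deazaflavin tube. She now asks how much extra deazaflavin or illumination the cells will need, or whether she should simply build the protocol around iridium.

These spectra cannot support a dose correction or a switch of catalyst. When deazaflavin is irradiated in DMSO, it oxidises that solvent to dimethyl sulfone, which speeds the catalyst's breakdown. The leftover probe may therefore reflect a loss that would not occur in the same way in cells. Compensating for it could mean needless light exposure, or abandoning the gentler catalyst.

She should first repeat the measurement in an aqueous medium.

1. Pipette 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin, both DMSO stocks, into 980 µL of pH 7.4 PBS. Cutting DMSO to 2% is the essential change.
2. Prepare the hydrophobic iridium at equal concentrations in the original solvent. Ideally, include each catalyst in both media, as the evidence is too sparse to supply a correction factor.
3. Cap the vials, purge with argon for 10 minutes, and apply 450 nm light for 1, 2, 5 or 15 minutes. Hold matching samples in darkness.
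4. Introduce 4-(trifluoromethyl)benzoic acid at 100 µM and collect ¹⁹F spectra. Divide the diazirine integral, at about −64.2 ppm, by the acid's, at about −61.4 ppm, to obtain R.
5. Express conversion as 100 × (1 − R/R₀) percent, using the dark sample for R₀.

Her original tube is also worth examining. A proton signal near 3.1 ppm would point to dimethyl sulfone, and weaker catalyst absorption than in an unlit mixture would indicate decomposition.

The buffer time course gives a starting exposure, which she should refine by labelling protein under air. She should also repeat it with 10 mM glutathione, expecting deazaflavin conversion to drop by roughly half. Lastly, she needs viability measurements for both catalysts in her cells, since cell-permeable iridium can be far more toxic. Those results together should determine the catalyst, dose and illumination time.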